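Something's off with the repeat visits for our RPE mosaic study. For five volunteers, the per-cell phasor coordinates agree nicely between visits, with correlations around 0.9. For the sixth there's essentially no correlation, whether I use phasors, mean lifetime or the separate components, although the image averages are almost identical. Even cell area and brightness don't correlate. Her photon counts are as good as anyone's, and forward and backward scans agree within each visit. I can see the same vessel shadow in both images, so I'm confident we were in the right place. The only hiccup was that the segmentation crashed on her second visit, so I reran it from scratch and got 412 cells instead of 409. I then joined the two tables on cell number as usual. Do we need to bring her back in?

No, you almost certainly don't need her back. The likely problem is the join on cell number. Segmentation usually numbers cells in the order it finds them, so three extra cells can shift every subsequent label and pair unrelated cells. That explains why the averages agree while even area and brightness fail to correlate.

To confirm it, display a dozen identically numbered cells from across the list on both images and see whether they occupy the same places relative to the vessel. Then match by position:

- Register the second intensity image to the first, using the vessel for rough alignment and the mosaic for refinement. Start with a rigid or affine transform, adding local correction if eye motion has distorted the scan.
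- Apply that transform to the cell centroids and pair mutual nearest neighbours within about half a cell radius.
- Inspect the overlay and drop split, merged and unmatched cells, recording how many you lose.
- Join on the new pairs and check area first. If that correlation returns, you have evidence for the matching that is independent of the lifetimes.

If the segmentations disagree too much, transfer the first visit's mask onto the second visit and extract the decays from the original pixels. Check also that the rerun used your usual settings.

Should the mosaics refuse to align, look for an offset along the vessel or a difference in focus, since the same shadow can appear in fields that only partly overlap. Analysing the shared region may be enough. I'd only recall her if there is too little overlap to use.

Run the other five volunteers through the same matching, too. Independent segmentations rarely preserve numbering, so your pipeline may normally carry labels over from baseline, a link that restarting would have broken. Even a correlation of 0.9 can hide a few wrong pairs.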